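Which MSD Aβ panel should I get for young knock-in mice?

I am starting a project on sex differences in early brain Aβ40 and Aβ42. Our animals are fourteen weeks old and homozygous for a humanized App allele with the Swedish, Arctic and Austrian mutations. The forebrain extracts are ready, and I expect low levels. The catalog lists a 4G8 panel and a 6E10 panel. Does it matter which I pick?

It can, and I would start with 4G8. Arctic sits in its epitope, which makes 6E10 look safer, but one changed residue need not prevent binding, and 4G8 seems the more sensitive kit in this sort of tissue.

That preference is only lightly documented. To check it, put identical pooled extracts through both kits and choose whichever quantifies each peptide at the higher dilution, with sound linearity and spike recovery. Synthetic peptide alone will not settle this. Also, a sensitive kit can still underestimate mutant Aβ, so absolute values need Arctic calibrators.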